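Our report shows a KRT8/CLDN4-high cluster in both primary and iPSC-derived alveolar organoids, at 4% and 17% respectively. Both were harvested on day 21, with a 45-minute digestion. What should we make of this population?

My best bet is that these are transitional alveolar cells, the state between AT2 and AT1 described as PATS, DATPs or ADI. They are common in organoids, where growth conditions and stress can hold cells partway through differentiation. Two markers aren't enough to name them, though, so I'd weigh three explanations.

1. A true transitional state should retain NKX2-1, with reduced SFTPC and raised CDKN1A, SFN, LGALS3 and KRT19, sometimes alongside some AGER or CAV1. KRT17, MMP7 and ITGB6 without KRT5 would suggest the aberrant basaloid phenotype seen in fibrosis. Check whether your iPSC cultures were overgrown or had feeders. They reach confluence much sooner than primary cells, and both extended culture and MRC5 fibroblasts can raise their KRT8 and KRT17, though this may vary by line.

2. Off-target cells could inflate the iPSC figure, because KRT8 and CLDN4 are broadly expressed in epithelia. Look for loss of NKX2-1 with CDX2, TFF1 or AFP, and check SOX2, SCGB3A2 and TP63 for airway identity. If these appear, re-sort for NKX2-1 or CPM before the next run.

3. Dissociation may contribute, since 45 minutes warm is enough to induce stress genes, and the two cultures may respond differently to the same digestion. Suspect this if FOS, JUN, ATF3 and heat shock genes dominate the markers. Transitional cells express some of these too, so don't simply regress them out. A shorter digestion or cold-active protease would reduce the artefact.

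Start with the existing data by subclustering these cells and checking those markers separately for each source, using unintegrated expression values. Check mitochondrial fraction and doublet scores at the same time. The best follow-up is to stain undigested day 21 organoids for KRT8, CLDN4, NKX2-1 and proSP-C. Bright KRT8/CLDN4 cells that retain NKX2-1 would show that the population is alveolar or at least lung-derived, and present before digestion.

I wouldn't interpret 4% versus 17% until it holds across about three donors and three differentiations, ideally in matched medium and at similar confluence. For an established feeder-free iPSC line, keep it feeder-free and plate about 7 days before harvest, against 21 for primary cells, adjusting to your growth rates. For now, report it as a "KRT8/CLDN4-high transitional-like population, more abundant in the iPSC-derived cultures sampled at day 21," and state any feeders used.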